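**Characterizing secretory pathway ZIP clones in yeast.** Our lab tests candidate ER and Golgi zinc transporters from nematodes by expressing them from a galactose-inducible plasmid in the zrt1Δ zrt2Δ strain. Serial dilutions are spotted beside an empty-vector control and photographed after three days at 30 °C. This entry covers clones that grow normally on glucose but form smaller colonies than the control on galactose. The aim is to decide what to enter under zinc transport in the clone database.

Entering "toxic, inactive" could discard a working transporter, and entering "starves the ER" could name the wrong cause. These proteins can apparently put too much zinc into the cytosol even when uptake is defective.

1. **Enter "unresolved" for now.** The poor growth may itself come from transport.
2. **Spot both strains on galactose with and without 20 µM TPEN.** This is the most informative test. TPEN chelates zinc inside cells, while EDTA mainly limits the outside supply. Reduce the concentration if the control grows badly.
3. **Compare the clone with itself across the two plates.** It must actually improve on TPEN, because inhibiting the control also closes the gap. Improvement points to cytosolic excess, as withdrawing zinc from this host should not lighten a general protein burden.
4. **If plates allow, test 3 mM ZnCl₂.** Lower amounts may miss sensitivity. Worse growth backs up TPEN rescue, but alone it could be two independent stresses, and it need not mean that the protein reached the cell surface. Better growth suggests organelle depletion.
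5. **Measure ZRT1 promoter-luciferase in induced cultures of both strains.** Cytosolic zinc represses this reporter, so transport should lower the signal.
6. **Measure alkaline phosphatase in both induced strains.** Follow p-nitrophenyl phosphate hydrolysis at 405 nm with equal lysate protein. Lower activity indirectly indicates less secretory zinc, but does not show that the shortage limits growth.
7. **Update the record.** TPEN rescue alone earns "consistent with zinc transport into the cytosol." Zinc sensitivity and decreases in both assays strengthen that entry. If neither plate treatment has an effect, keep "unresolved."
8. **Confirm important clones with zinc add-back and a transport-dead mutant.** TPEN binds other metals too, and this scheme rests on indirect evidence from a single transporter.

Growth does not establish where the protein resides in yeast, or how it might harm an animal. Test plasma membrane ZIPs by standard low-zinc complementation.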